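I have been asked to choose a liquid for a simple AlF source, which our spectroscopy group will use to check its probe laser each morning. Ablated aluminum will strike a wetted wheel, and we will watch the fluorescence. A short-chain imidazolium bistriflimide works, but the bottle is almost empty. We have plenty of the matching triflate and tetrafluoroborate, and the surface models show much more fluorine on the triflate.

I need brightness, so I should choose by each anion's measured AlF response. Surface fluorine would point me to the wrong bottle. Triflate has exposed CF₃ groups much as bistriflimide does, yet I should expect it to cost me at least nine tenths of the signal. Tetrafluoroborate should roughly preserve it, so that is my first choice.

These expectations have not been established across instruments. I will use our remaining bistriflimide as a reference, alternate it with each candidate at one fluence, and compare delay-integrated fluorescence before committing.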